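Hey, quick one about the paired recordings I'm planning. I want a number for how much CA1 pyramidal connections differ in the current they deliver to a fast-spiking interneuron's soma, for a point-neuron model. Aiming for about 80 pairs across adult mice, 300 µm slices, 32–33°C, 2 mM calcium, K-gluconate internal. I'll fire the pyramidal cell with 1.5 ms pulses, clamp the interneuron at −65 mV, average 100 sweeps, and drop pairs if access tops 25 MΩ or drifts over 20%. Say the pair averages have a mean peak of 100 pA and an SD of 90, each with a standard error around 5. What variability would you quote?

I'd quote a coefficient of variation of about 0.9 across connections, alongside the mean of 100 pA and SD of 90 pA at −65 mV.

Uncertainty in the pair averages contributes almost nothing. Subtracting its variance gives the square root of 8,100 minus 25, or 89.9 pA. With 80 pairs from a skewed distribution, the CV itself has a standard error of roughly 0.1, so one decimal place is enough.

Some of that spread will reflect synapse location, since distant inputs are attenuated more on their way to the soma. That would matter if you wanted conductance at the synapse itself. But you want the current arriving at the soma, and a point neuron has no dendrites to do the filtering, so those differences belong in its weights. I wouldn't correct for them.

For the model, you can resample your measured amplitudes or use a lognormal with a median of about 74 pA and a natural-log SD of 0.77, which reproduces your mean and spread.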